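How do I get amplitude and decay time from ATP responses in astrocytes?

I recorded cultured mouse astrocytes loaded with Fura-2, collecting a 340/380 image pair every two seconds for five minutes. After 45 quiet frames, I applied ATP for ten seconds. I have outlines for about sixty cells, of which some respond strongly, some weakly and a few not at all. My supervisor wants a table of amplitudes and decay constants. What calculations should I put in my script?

The standard script subtracts a constant resting ratio and fits what remains, but this assumes that taking the ratio cancels dye fading. The 340 and 380 signals can decay at unequal speeds, tilting the trace within minutes. A downward tilt trims peaks and shortens apparent recovery, while an upward tilt does the reverse. Your decay constants are most exposed, especially in the weak responders.

I would write the script in this order.

1. Align the images, subtract the background from each channel, and compute every cell's ratio R(t). Also average the ratio over the cell-covered area to get one smooth trace.

2. Fit that smooth trace with D(t) = a·exp(−bt), using only the 45 frames before ATP and leaving the sign of b free. This choice of frames matters most. Calcium often has not returned to rest when a recording stops, so pinning the curve to the tail would erase real signal.

3. Evaluate D over all five minutes, and convert each cell's trace to Rc(t) = R(t)·D(0)/D(t). The result is still in ratio units.

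4. Average each cell's first 45 corrected values, excluding those more than two standard deviations out, and subtract that number.

5. Record the maximum as A and its time as tp. Fit the subsequent fall with A·exp[−(t − tp)/τ], and tabulate A and τ. The rate constant is 1/τ, and the initial recovery rate is A/τ.

6. Plot the residuals, because a single exponential is approximate. Add an offset if a plateau remains after correction.

Before handing over the table, confirm that the baselines are horizontal and that your nonresponders remain so through the last frame. Rerun with b at either end of its confidence interval to see which estimates are fragile. A long τ in a faint cell may be mostly noise.

Astrocytes can be spontaneously active, and such activity before ATP would make the extrapolation unreliable, as would very few baseline frames. If five minutes of projected drift is negligible against your smallest response, you can skip step 3.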